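A slice of normal mouse brain infected with scrapie prions can sit in culture for some twenty weeks before it measurably loses neurons. Slices that overproduce prion protein are assessed at six. Borrow their schedule, or even double it, and normal tissue seems unharmed, leaving a protective drug nothing to prevent.

The difficulty reaches well beyond neuroscience. Until enough time has passed, "later" and "never" produce the same observation, and a protocol built around a speedy system cannot tell them apart.

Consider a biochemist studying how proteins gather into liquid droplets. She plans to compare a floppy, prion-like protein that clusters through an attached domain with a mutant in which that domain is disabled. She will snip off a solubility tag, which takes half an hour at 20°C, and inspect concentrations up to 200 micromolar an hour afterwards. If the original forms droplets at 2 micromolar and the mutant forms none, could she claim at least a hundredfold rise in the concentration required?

Her inspection comes when the stronger performer is ready. The clustering protein resembles the overproducing tissue, and the mutant the normal slice, although the likeness is one of timing only. If the mutant is merely late, her hundredfold figure could exaggerate the change, even with the cautious words "at least".

And proteins like hers can be very late. Weakly interacting versions can stay clear for 10–12 hours after losing their tags, at concentrations that eventually yield droplets, probably because the first tiny seeds are slow to assemble. She could report only that nothing had appeared yet.

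To get a number, she should extend the mutant series to at least 300 micromolar, seal the samples immediately to stop evaporation, and hold the temperature steady. Both proteins should then be compared at the same time, no sooner than 12 hours, with another look at 24 to see whether the answer is still shifting.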